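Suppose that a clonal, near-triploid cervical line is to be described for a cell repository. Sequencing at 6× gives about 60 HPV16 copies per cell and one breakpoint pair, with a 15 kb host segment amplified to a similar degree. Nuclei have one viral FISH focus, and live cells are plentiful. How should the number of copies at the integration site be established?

Notice that the count covers the entire genome, whereas the map includes only what was detected. When a search finds some structures more readily than others, the conspicuous ones tend to be credited with the contents of the rest.

The conspicuous structure here alternates viral and host DNA, repeating its junctions with every unit. A head-to-tail array of virus alone has two host junctions however long it grows, and probably escapes shallow sequencing for that reason. Microscopy may merge it with its neighbour or miss it. An entry of 60 could therefore be slightly or severalfold too high.

A lone breakpoint pair, a lone focus and matching amplification can all coexist with a second array, so the copies must first be apportioned. Using one passage throughout, probe a Southern blot for virus. Include an enzyme that leaves the virus uncut, to reveal episomes, and one that cuts it once. In the second digest, head-to-tail repeats and episomes run at 7.9 kb, while alternating repeats give junction bands predictable from the breakpoints. If those bands hold a fraction f of the signal, about 60 × f copies are in alternating repeats.

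Check this on counterstained, combed DNA with differently coloured viral and flanking probes. Classify roughly a hundred virus-positive fibers, including any without flank. Because breakage shortens arrays, compare the highest alternating counts with 60 × f, and list any virus-only arrays separately as unlocated.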